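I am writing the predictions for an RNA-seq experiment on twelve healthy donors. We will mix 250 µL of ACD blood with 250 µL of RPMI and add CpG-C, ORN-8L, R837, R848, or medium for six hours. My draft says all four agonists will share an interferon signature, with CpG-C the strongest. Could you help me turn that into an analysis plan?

I would revise the prediction first. Your ranking fits CpG-C's behavior in isolated mononuclear cells (PBMCs), but in this blood preparation the agonists are more likely to divide by chemistry.

For the oligonucleotides, CpG-C and ORN-8L, write that IL-1/NF-κB inflammation will dominate and interferon-stimulated genes will be weak or absent. For the small molecules, R837 and R848, predict interferon, plus inflammation from R848.

Not every lab sees this split, and its cause is unsettled, so test it before paying for sequencing. Titrate both oligonucleotides in blood and PBMCs from a few of your donors, and test the stocks for endotoxin. R848 will show whether the blood can make interferon, and an added IFN-α well will show whether it can respond.

Specify two gene sets: IL1B, IL1A, IL6, TNF, CCL3, and NFKBIA for inflammation, and IFIT1, ISG15, MX1, and RSAD2 for interferon. For each, report the percentage reaching twofold induction over the donor's medium well.

If CpG-C yields interferon only in PBMCs while both blood controls work, suspect the matrix and use PBMCs for your TLR9 interferon question.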